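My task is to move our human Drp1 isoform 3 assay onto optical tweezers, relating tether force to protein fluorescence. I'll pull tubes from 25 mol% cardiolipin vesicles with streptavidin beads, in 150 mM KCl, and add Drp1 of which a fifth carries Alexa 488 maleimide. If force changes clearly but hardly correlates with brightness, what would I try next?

These two readouts sample different molecules: all of them can contribute force, but only the labeled ones give light. When labeling cripples a protein, its untouched partners can preserve the mechanical response while the optical one fades. I could end up crediting large forces to very little Drp1, or needlessly realigning the microscope.

This conjugate can lose essentially all lipid-stimulated GTPase activity, and sometimes binding. Since the evidence across labs is mixed, my next move would be to test ours in isolation. It should stay on tubes after ten minutes and a wash. At 1 µM, with 1 mM GTP, it should also hydrolyze faster when given 100 µM lipid as cardiolipin liposomes, with wild type as my reference.

Failing either, I'd make a C-terminal mEGFP fusion. That can be impaired too, so I'd repeat both checks before returning to the trap with a 1:1 mixture.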